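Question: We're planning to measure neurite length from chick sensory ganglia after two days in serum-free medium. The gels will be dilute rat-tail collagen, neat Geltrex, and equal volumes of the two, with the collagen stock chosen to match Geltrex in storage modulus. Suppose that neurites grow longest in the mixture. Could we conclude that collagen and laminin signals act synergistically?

Best answer: Notice that your mixture is the only condition in which neither scaffold is at full strength. The rigidity of a protein mesh typically goes as the square of its concentration, or more steeply. On a simple square law, each half contributes a quarter, leaving the whole only half as stiff. One component may also hinder the other's assembly.

Your growth cones could therefore be advancing through the softest gel of the three. Since neurites respond to mechanics, what looked like cooperation between ligands might need no such cooperation.

Dilute oligomeric collagen and stiffness-matched Matrigel behave this way mechanically: G′ holds at about 25% Matrigel but lies below both pure gels at 50–75%, probably because dilution and lost fibril connections exceed any reinforcement. For rat-tail collagen and Geltrex, that is a suspicion to test.

Measure all three gels at least in triplicate, from one Geltrex lot, at 1 Hz and 1% strain after 30 minutes of setting at 37 °C. Compare the mixture's fibrils by confocal reflection with those of collagen diluted 1:1 in buffer. If the mixture is softer, withhold the synergy claim, remake it from double-strength collagen, and measure again, since that version could be stiffer.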